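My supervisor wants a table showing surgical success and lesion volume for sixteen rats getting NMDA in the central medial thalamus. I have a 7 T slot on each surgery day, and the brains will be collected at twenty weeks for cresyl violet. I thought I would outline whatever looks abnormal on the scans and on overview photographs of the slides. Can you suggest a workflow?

A quick table would overstate damage about fivefold from the scans, which show oedema, and understate it by half from the slides, where glia obscure the border. Twenty weeks' survival worsens that shortfall.

Fill the success column from T2 images taken an hour after infusion. Effective infusions are conspicuously bright and at peak extent then, whereas failures and vehicle show little. Fill the volume column from NeuN staining, multiplying total neuron-free area by the distance between measured sections. This has not held uniformly elsewhere, so test your success calls against your first brains.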